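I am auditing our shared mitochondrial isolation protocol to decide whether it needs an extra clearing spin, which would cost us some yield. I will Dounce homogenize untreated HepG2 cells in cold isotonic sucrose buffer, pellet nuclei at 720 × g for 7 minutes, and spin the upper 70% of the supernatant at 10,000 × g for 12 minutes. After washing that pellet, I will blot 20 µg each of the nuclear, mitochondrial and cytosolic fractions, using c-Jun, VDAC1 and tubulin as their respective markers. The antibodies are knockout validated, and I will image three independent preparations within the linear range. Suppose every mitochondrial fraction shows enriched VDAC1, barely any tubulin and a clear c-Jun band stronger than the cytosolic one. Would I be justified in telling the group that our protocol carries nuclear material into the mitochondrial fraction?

Knockout validation tells you that the band is c-Jun, and three preparations imaged in the linear range make a blotting accident unlikely. Enriched VDAC1 shows that you recovered mitochondria, while the washed pellet's lack of tubulin argues against trapped cytosol. So I would accept that c-Jun really sediments with this fraction. What is it attached to?

It could be inside nuclear fragments. Douncing can break nuclei, and pieces too small to pellet at 720 × g can come down at 10,000 × g. Taking only the upper 70% of the supernatant protects against disturbing the nuclear pellet, but does little about suspended fragments. However, c-Jun is a mobile transcription factor that is made in the cytoplasm and binds chromatin reversibly. Being mostly nuclear does not prevent a portion from associating with mitochondria or other membranes, either in the living cell or after leaking out during homogenization. That portion would give the same band in every preparation, with no nuclear fragments present.

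The weaker cytosolic band cannot separate these explanations. Both put c-Jun on something that pellets, and equal protein loading sharpens the contrast, since 20 µg is usually a much larger share of the mitochondrial fraction than of the cytosol. A small bound pool could therefore look impressive. If it is bound to the mitochondria themselves, an extra clearing spin would remove it only by removing mitochondria, and everyone would lose yield without gaining purity.

Structural components of the nucleus would distinguish the cases better. Histone H3 follows chromatin and lamin B1 follows the nuclear lamina, so a substantial signal from either would support carryover. If both were absent from the mitochondrial lane while readily detectable in a diluted nuclear sample, nuclear debris would be a poor explanation for your band.

You would not yet be justified in telling the group that the protocol carries nuclear material. It may, but I cannot tell from c-Jun alone. Blot the same fractions for histone H3 and lamin B1, and leave the shared protocol unchanged until you have that result.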